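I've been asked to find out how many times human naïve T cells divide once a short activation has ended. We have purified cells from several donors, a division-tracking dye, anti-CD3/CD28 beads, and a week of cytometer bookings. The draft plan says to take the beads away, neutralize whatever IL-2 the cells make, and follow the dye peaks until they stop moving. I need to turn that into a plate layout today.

Neutralizing makes sense, since secreted IL-2 varies with donor and density. But my answer comes from the late plateau, and under blockade alone the cells will be dying by then. I would be averaging over a few survivors.

So I'll put IL-2 in along with the antibodies. About 30 U/mL is roughly triple what they can neutralize, which sounds as though it should prolong division. With CD25 also blocked, however, it improves survival and leaves division essentially unchanged. Residual beta and gamma chain signaling might explain that, though this is unproven.

I'll label the cells and activate them for 42 hours with one bead per cell and 100 U/mL IL-2. Then I'll remove the beads, wash twice, and count a baseline sample.

My main wells get complete medium with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab, and 31.6 U/mL recombinant human IL-2. I also need antibodies-only wells to tell me whether the supplement drives division, and plain-medium wells to show what endogenous IL-2 does.

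Each day for four days, I'll collect the absolute live count N_i in every generation i and calculate the cohort number C_i = N_i/2^i. Comparing ΣC_i with baseline gives me survival. Mean division number is Σ(i × C_i)/ΣC_i, and I'll report its maximum in the supplemented wells.

These doses come from one laboratory's naïve cells, so I'll pilot them first. I want higher late cohort totals than with antibodies alone, matching division wherever both have enough cells, and a similar fall in Myc, which governs how long division lasts. If division rises, I'll reduce the IL-2. Different antibodies, memory cells, or weaker activation would need fresh validation, and I can't assume this works without CD25 blockade.

I won't judge donor survival from supplemented wells alone. If donors differ only in plain medium, I'll check supernatant IL-2 and surface CD25 before calling the difference intrinsic.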